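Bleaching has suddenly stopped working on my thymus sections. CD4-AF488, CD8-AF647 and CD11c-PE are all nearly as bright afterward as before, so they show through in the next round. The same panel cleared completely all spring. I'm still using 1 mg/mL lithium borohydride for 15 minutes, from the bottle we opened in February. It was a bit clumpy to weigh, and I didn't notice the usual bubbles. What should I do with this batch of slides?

Your lithium borohydride has almost certainly gone off, and the slides should be recoverable. It reacts with moisture in the air, and the clumping, missing bubbles and three dyes failing together all fit. Keep the slides in PBS at 4 °C in the dark, and hold off on further staining until you have a fresh bottle. Fixed sections should keep for several days. For a longer wait, add 0.02% sodium azide and wash it out thoroughly before bleaching.

Make the new solution at 1 mg/mL in ultrapure water in a fume hood, away from flames, since it releases hydrogen. Let it stand for about 10 minutes, check for bubbles and use it within a few hours. Treat one slide for 15 minutes, wash three times in PBS and reimage at the original settings. If it clears, do the rest. If a little signal remains, repeat with fresh solution rather than raising the concentration, because vigorous bubbling can lift sections.

If you can't get any soon, or fresh reagent fails, try 4.5% hydrogen peroxide with about 24 mM sodium hydroxide in PBS under bright white light for 45 to 60 minutes. This works well on AF488 and AF647, but check PE clearance, tissue adhesion and your later epitopes on one slide first.

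Any slides that already have the next round on them will give mixed images in those channels, and CD4 and CD8 are too widespread in thymus to subtract reliably. Bleach them, confirm they are blank and restain. The repeat may be weaker because the bleached antibodies still occupy their epitopes, so use a noncompeting clone or a spare section for anything quantitative.

Send the old bottle to chemical waste as water-reactive material, since some may still be active. Buy the smallest bottles available, keep them tightly sealed in a desiccator and replace them about a month after opening.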